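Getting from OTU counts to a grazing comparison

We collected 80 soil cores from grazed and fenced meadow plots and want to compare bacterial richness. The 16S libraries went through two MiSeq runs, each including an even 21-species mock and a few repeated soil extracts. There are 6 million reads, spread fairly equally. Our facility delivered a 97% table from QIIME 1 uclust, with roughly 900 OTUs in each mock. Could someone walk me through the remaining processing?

Best answer: Reprocess with UPARSE, mothur or a denoiser, then apply a gentle filter that you assess on the soils as well as the mock. Uclust can produce hundreds of spurious OTUs, and the alternatives usually produce far fewer. Forcing the mock down to 21 with a high threshold would hide that problem and could remove much of the real soil community, whose members are mostly far rarer than the mock's.

1. Take out PhiX and other non-16S reads before clustering and chimera detection.

2. Eliminate OTUs represented by just one or two reads in the entire dataset.

3. Provisionally require a summed count of 0.00005 × total reads. If 6 million remain, that is 300. Across 80 equally deep cores, an OTU restricted to one needs about 0.4% of that core's reads.

4. Hide the treatments and tabulate OTUs per core and mock at, say, 0.001%, 0.0025%, 0.005%, 0.01% and 0.02%. Stay at 0.005% unless it removes credible OTUs abundant in a few cores, in which case move down.

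5. Check that all 21 species are present, and compare sections of each extra sequence with their references. A mosaic indicates a chimera, which software can miss when the parents are close relatives or number more than two. A match to another library suggests contamination. If a several-fold surplus persists, pursue contamination and reconsider the pipeline.

6. Estimate leakage from foreign reads in the mocks, and be wary of trace detections. A whole-table threshold cannot remove reads leaking from abundant OTUs.

7. Rarefy to a common depth and test grazing at every threshold. Treat richness as relative, comparable only under the same primers, platform and processing.

The 0.005% figure is a convention, and labs disagree about whether light filtering is enough. Use your repeated extracts and mocks to see how well richness agrees between runs at each threshold.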